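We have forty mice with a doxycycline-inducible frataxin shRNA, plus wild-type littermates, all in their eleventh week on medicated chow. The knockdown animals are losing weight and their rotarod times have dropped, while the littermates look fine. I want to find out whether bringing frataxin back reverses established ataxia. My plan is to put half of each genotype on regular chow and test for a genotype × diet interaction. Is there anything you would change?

Yes, make your main test frataxin restoration under continued doxycycline. The drug inhibits mitochondrial translation and may harm deficient mice while sparing littermates, so removing it could produce your interaction without any frataxin rescue.

Package an shRNA-resistant frataxin cDNA in an AAV that reaches the affected neurons. Pilot doses for near-normal expression, remembering that intravenous doses which normalize the brain can overload the heart and may kill.

Randomize impaired mice, balanced for rotarod time, to this vector or empty vector, with their chow unchanged. Keep withdrawal as a comparison, and include medicated littermates, uninduced transgenics and vector-treated healthy mice.

Track weight and coordination for about twelve weeks. Measure neural, cardiac and muscle frataxin at baseline, early on and at the end, with a synaptic marker and neuron counts.

Benefit from the vector supports protein rescue. Benefit from withdrawal alone suggests drug relief, once you exclude poor delivery, overexpression and neuron loss. Evidence for this sensitivity is limited and varies among labs, so test doxycycline in mice made frataxin-deficient another way.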